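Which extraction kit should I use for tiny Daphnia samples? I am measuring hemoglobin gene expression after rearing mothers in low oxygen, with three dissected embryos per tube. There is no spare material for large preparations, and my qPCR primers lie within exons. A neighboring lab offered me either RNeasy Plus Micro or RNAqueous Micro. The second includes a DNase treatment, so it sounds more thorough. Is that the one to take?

Take the RNeasy. Its gDNA Eliminator column usually strips nearly all genomic DNA from tiny samples unaided, while RNAqueous's digest can leave DNA that your primers would count as expression. Even redigesting may leave some. This advice rests on sparse zebrafish evidence, so confirm it in Daphnia. Put 2 ng of RNA directly into qPCR, skipping reverse transcription, with water blanks. Target an ordinary gene and a multicopy repeat, since the gene alone misses traces. Faint repeat amplification by itself is acceptable. If the gene comes up, add heat-labile DNase and check again.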